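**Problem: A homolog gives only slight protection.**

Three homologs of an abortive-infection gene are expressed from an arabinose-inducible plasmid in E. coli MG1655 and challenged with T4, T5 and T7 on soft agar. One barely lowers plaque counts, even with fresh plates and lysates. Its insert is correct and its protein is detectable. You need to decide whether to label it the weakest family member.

**Possible cause:** Plaque counts can hide a reduced yield per infection, because even a diminished burst may sustain a plaque. Further plating keeps that bias.

**Remedy:** Measure replication in broth, where yield losses compound over cycles, for all nine pairs.

1. Bring the homolog strains and an empty-vector control to the same exponential density with equal arabinose. Rule out slowed growth.
2. Infect at 0.001 to 0.01 phage per cell, dosing cell-free broth equally to determine input.
3. Shake until the control has amplified at least a hundredfold, but harvest before it plateaus and inhibited phage catches up. Pilot each phage, since T7 may need much less than the typical three hours.
4. Remove cells and titer on plain MG1655.
5. Compute R = final titer / input titer, then log10(control R / homolog R). Give the mean and uncertainty of three or more biological replicates.

**Interpretation:** Rank homologs within each phage. Broth can reveal stronger, more consistent protection, but that evidence rests on one gene family, so check by tabulating both assays together.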